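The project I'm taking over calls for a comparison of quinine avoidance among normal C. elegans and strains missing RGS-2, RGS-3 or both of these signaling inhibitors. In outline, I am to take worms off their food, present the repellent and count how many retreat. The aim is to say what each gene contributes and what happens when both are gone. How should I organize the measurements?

I should test every strain at 10, 30, 45 and 60 minutes off food, with both 1 mM and 10 mM quinine, and put wild type beside the mutants throughout.

My instinct would be to standardize one wait, but in these worms the choice of wait changes the answer. Either single mutant is poor at avoiding the strong dose after 10 minutes. After 30, it is normal with that dose and unusually responsive to the dilute one. The double mutant matches that heightened response only at around 45 minutes, and avoids the strong dose normally at around 60.

An early test with strong quinine would thus have me calling the mutants insensitive. A dilute test at 30 minutes could persuade me that one mutation undoes the other. Waiting an hour for everything would hide the early defect. Matched controls can't expose any of this at a single time.

At the bench, I'll start with well-fed young adults and move them onto plates with no bacteria, timing each plate from its own transfer. Every combination of strain, dose and wait gets its own animals, so that earlier quinine exposure doesn't enter the comparison. At the appointed time, I'll put a drop in the path of an advancing worm and score whether it backs up within four seconds of contact. I need at least 40 worms per condition, gathered over three days, plus a buffer control to show how often a drop alone causes reversal.

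Afterward, I'll graph the proportion responding over time for each dose and read each mutant against the corresponding wild type. Those graphs won't settle whether the double's extra delay comes from losing both inhibitors or from its genetic background, so I'll report the timing without assigning a cause.

This costs about eight times as much work as one dose at one wait. My question needs both phases, so I'll schedule the full set.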